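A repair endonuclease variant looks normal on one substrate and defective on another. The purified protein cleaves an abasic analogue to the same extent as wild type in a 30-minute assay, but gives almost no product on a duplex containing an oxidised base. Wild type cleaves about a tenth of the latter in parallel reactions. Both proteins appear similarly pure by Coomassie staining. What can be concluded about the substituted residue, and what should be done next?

The residue may matter for cleaving the oxidised substrate, but these data don't show a selective role. The abasic reaction has probably run to completion, so a variant that is ten or even a hundred times slower on everything could look normal there while losing the weak activity. That general defect is the first explanation to exclude.

1. Repeat the abasic assay with limiting enzyme, diluting until wild type cleaves under 20%, and compare initial rates. This is the quickest deciding experiment.
2. Measure the active fraction of each preparation, by burst titration if the enzyme allows, and compare thermal stability. Coomassie staining says nothing about folding.
3. Run single-turnover time courses on both substrates at several enzyme concentrations, which helps separate weak binding from slow chemistry. The abasic reaction may need quench flow. If the enzyme is APE1, also try both proteins and substrates at pH 6.8 with 0.1 mM MgCl2, since high magnesium suppresses its incision at some oxidised bases. If product stays undetectable, report an upper limit.
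4. Confirm with independent preparations and a catalytically dead control purified the same way, since a trace contaminant could account for the wild type's modest cleavage.

Then compare the fold loss on each substrate in the same buffer. Similar losses indicate a general catalytic or folding defect. A much larger loss on the oxidised base supports a role in recognising or positioning that lesion, although it doesn't prove direct contact. A second, more conservative substitution would strengthen the case.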